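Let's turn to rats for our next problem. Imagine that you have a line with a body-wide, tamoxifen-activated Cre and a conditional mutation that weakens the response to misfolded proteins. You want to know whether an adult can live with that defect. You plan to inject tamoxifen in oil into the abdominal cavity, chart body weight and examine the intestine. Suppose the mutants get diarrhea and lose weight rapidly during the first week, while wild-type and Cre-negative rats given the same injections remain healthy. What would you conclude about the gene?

You'll be tempted to say that the mutation is lethal. But look at what your controls tell you. They show that a rat without the induced mutation tolerates the injections. Every sick rat has had both the mutation and the procedure, so you can't yet say whether the mutation would do this alone.

That distinction matters in mice. When Rosa26-CreER changes both copies of Mdm2 to I438K in adults, p53 is no longer marked for degradation by MDM2, and it piles up. Put the tamoxifen, in sunflower oil, into the abdomen, and the mutants suffer gut damage and lose so much weight that they must be euthanized, while controls stay well. Put the same doses under the skin, and the allele switches efficiently, but weight and gut are essentially normal. So you induce those mice subcutaneously.

Now, we know this for that mouse allele, with one driver and one schedule. It may or may not apply to your rats, and here is how you find out.

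First, take a few mutant littermates and divide them between intraperitoneal and subcutaneous injection. Having mutants on both sides is the heart of the design. Second, give both groups identical doses of the same preparation. Third, weigh them daily and honor your humane endpoints. Fourth, collect the gut from both groups on the same day, early enough that no animal passes those endpoints. Fifth, examine the histology and measure recombination of your actual target allele in that gut. You need that measurement because a rat might stay well simply through being poorly switched.

If recombination is similar and only the intraperitoneal group is injured, you have a route effect. If recombination is similar and both groups have the same injury, the illness doesn't depend on abdominal delivery. So set up those two groups, and leave the word "lethal" out of your draft until you have read their slides.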